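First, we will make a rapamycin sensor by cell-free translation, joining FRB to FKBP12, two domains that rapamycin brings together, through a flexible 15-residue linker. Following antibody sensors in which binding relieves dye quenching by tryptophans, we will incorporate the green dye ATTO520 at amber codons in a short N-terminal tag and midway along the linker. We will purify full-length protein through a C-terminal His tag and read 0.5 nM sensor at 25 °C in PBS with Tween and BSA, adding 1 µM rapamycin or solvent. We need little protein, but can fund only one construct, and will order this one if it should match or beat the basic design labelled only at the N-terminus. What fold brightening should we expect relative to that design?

Fold brightening is bound fluorescence divided by unbound fluorescence, so a second dye helps only if it adds quenching that rapamycin relieves. Two independent dyes give a brightness-weighted average of their responses, which beats the N-terminal design only if the linker site is the better reporter.

Two amber codons will reduce yield, but chains that terminate early lack the His tag and are discarded, along with free dye. Little protein is needed, so this loss is tolerable. Incomplete binding is also unlikely, since 1 µM rapamycin is a 2,000-fold excess and well above the dissociation constant, even allowing for some binding to BSA.

The linker dye's access to tryptophan is more doubtful. Rapamycin covers a tryptophan in each domain's binding site, which could release a dye resting there. However, a dye held on both sides has less freedom to reach those sites, and domain closure could press it against the protein. If it stayed bright and unresponsive, an illustrative 1.5-fold response would fall to about 1.2-fold.

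The dyes can also quench each other. ATTO520 is a flat aromatic dye that can stack into weakly fluorescent dimers. Dilution to 0.5 nM prevents encounters between proteins, but two dyes confined within a 3 nm radius have an effective concentration of roughly 15 mM. FRB is a four-helix bundle with its ends close together, so the tag and linker are neighbours with or without rapamycin. Binding draws the construct together and offers no obvious means of separating them. A dye released from tryptophan could therefore stack on its partner and remain dark.

The double label thus risks a smaller response. A rough forecast is 1.0- to 1.2-fold brightening, or about 0.7 to 0.8 times the basic design's fold change if that is near 1.5, with slight dimming possible. Confidence is moderate in the ranking and low in the exact numbers. The single order should go to the construct labelled only at the N-terminus.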